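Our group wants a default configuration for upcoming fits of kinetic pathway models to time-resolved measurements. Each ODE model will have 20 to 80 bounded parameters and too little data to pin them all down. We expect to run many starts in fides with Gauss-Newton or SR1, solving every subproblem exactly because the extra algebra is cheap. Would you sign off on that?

I would change the solver. With those Hessians and models, exact solving in fides usually costs more gradient evaluations per successful start, however cheap the algebra. Choose the two-dimensional option, which optimizes each step over just the gradient and Newton directions.

Evidence across labs is mixed, so check each model by running both options from about 100 common starts, configured alike. Treat anything within two negative log-likelihood units of the joint best as a success, and compare totals and gradient cost per success. Make two-dimensional solving the default, and override it only for a clear loss.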